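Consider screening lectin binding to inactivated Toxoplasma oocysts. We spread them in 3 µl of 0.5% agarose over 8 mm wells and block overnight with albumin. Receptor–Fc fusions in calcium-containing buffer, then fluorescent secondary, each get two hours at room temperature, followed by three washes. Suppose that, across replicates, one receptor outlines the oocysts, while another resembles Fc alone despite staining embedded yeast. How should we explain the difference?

The detail to notice is the agarose, since both the fusion protein and the secondary must diffuse through it to reach the wall. Spreading 3 µl over an 8 mm well, about 50 mm², gives us a layer roughly 60 µm thick. At 0.5%, its pores are far wider than an antibody, and proteins of this size cross that distance in a few minutes. Two hours is ample, and we can see that access is adequate because one receptor reaches the oocysts and the other reaches embedded yeast.

The yeast staining also tells us that the second fusion is active in this buffer and is detected by our secondary. Fc alone sets the background from wall autofluorescence and nonspecific sticking.

We therefore explain the difference by binding specificity. The first receptor recognises a ligand exposed on the wall of these oocysts, while the second finds no accessible ligand at a detectable level. We score the first as a hit and the second as negative, and take the first forward to identify its ligand.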